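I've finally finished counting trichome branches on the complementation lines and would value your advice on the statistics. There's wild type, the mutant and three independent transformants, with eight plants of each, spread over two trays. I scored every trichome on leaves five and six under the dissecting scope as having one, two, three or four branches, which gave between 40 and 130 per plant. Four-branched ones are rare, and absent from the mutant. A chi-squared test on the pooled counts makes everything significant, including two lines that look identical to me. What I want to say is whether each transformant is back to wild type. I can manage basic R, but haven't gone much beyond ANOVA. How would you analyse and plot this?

Treat the plant as the replicate and estimate how far each line is from wild type. Pooling treats thousands of trichomes as independent, which exaggerates significance.

1. Calculate each plant's proportion of trichomes with three or more branches, combining both leaves. This absorbs the rare four-branched class. If the mutant mainly shifts from two branches to one, use mean branch number instead.
2. With genotype and tray as factors and wild type as the first level, fit `m <- lm(prop ~ genotype + tray, data = d)`. Check `plot(m)`. If the spread shrinks badly near zero or one, use `glm(cbind(high, low) ~ genotype + tray, family = quasibinomial, data = d)` on the counts.
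3. Get Dunnett-style intervals against wild type with `library(emmeans); confint(contrast(emmeans(m, "genotype", regrid = "response"), "trt.vs.ctrl"))`. Repeat with the mutant as reference to demonstrate rescue.
4. Choose a biologically negligible margin, perhaps ten percentage points, before looking at the intervals. A line is back to wild type if its whole interval lies within that margin, since non-significance alone cannot show this. Better than the mutant but clearly short of wild type is partial rescue, and an interval straddling the margin leaves full rescue unresolved.
5. Plot one dot per plant with means and 95% intervals, beside stacked bars showing all four classes.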